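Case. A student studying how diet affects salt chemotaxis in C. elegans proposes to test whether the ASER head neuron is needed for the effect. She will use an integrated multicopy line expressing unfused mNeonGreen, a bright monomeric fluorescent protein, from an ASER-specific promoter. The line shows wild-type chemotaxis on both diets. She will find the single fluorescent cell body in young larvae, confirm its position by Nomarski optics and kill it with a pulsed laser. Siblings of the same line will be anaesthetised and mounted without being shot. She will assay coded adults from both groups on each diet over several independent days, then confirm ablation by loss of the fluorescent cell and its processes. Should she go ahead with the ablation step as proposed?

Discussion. The recorded result will be the difference in chemotaxis index between diets, compared between ablated and sham animals. For that to measure the need for ASER, the laser must hit the right cell, that cell must stop working, and nothing else that affects the assay should separate the groups.

Misidentification is unlikely. The promoter marks a single cell, and its position is checked independently by Nomarski optics. Damage to neighbours is possible with any ablation, but a focused pulsed laser in young larvae is well suited to limiting it, and nothing described makes this target unusually hazardous.

The more serious possibility is that fluorescence disappears while the neuron survives. A shot can bleach a cell without killing it, so darkness immediately afterwards would prove little. Here, however, confirmation comes in adults, after ample time for a surviving cell to make fresh protein. Unfused mNeonGreen also fills the processes, so a surviving dendrite or axon should be visible. A damaged cell could conceivably live on with its promoter silent, but it is unlikely to do so while sensing salt normally. Loss of the marker by segregation is excluded by integration, and any general silencing by diet would show in the shams.

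The transgene might itself disturb ASER, through protein load or competition for transcription factors among promoter copies. That concern fails against the wild-type chemotaxis on both diets, and both groups carry the same array. Anaesthesia and mounting are likewise shared, while coding and independent days address scoring bias and daily variation.

Finally, ASER is known to be a major salt sensor, so its removal could lower chemotaxis enough to leave little room for a dietary difference. That would limit a claim that diet acts within ASER, but the question is only whether the neuron is needed, and the four groups will show how much response remains.

None of these possibilities gives good reason to alter the design. With high confidence, the ablation should go ahead as proposed.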